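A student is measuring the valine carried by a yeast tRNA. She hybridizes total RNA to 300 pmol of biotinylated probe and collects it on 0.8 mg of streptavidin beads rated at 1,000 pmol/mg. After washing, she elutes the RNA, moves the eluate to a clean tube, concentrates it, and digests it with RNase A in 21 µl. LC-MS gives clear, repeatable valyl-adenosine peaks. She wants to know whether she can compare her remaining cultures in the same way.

Product must be captured, released and recovered, so signal is proportional to charged tRNA input × fraction captured × fraction recovered as product.

Once beads cover the probe, the second factor levels off. If surplus beads sit in a small digest, the third can fall steeply, which is the reason to limit them.

Here, capacity is 0.8 × 1,000 = 800 pmol, well above the probe amount. However, the RNA is eluted first, so the digest contains no beads to hinder the enzyme or retain product. She should proceed as usual, using equal RNA inputs and identical handling for every culture.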